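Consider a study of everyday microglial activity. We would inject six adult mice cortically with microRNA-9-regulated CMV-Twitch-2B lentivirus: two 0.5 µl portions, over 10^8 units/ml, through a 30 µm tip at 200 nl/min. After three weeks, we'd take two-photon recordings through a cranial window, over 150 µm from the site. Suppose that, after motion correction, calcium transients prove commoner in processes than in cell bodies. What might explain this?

Let's follow one microglial cell. On injection day, a fine pipette passes nearby and fluid arrives over a few minutes. The cell senses ATP from damaged tissue, extends processes towards it and takes up virus. Lacking much microRNA-9, it makes Twitch-2B, while its neighbours largely suppress the sensor.

Could it still be inflamed when we record? To explain our result, activation would have to persist across fields more than 150 µm away for three weeks. With a 30 µm tip and a lentiviral vector, we'd expect the acute response to have subsided and residual scarring to hug the track. The window could also irritate the cell, particularly if freshly placed, but ramified shapes and normal process movement in our recordings would argue against substantial activation. Besides, injury tends to recruit larger signals that include the soma, so it is a poor explanation for this pattern.

Now, minute by minute, our cell's soma stays put while its processes explore. A tip meets a small puff of ATP or ADP, purinergic receptors trigger calcium release, and the tiny local volume lets the concentration rise sharply. Buffers and pumps clear that calcium before much can travel down the branch. Only stronger or coordinated input reaches the cell body.

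So we'd read this as ordinary compartmentalized signalling in surveying microglia. Processes present more membrane, meet stimuli first and dilute calcium less, so they show frequent local transients while cell bodies stay mostly quiet.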